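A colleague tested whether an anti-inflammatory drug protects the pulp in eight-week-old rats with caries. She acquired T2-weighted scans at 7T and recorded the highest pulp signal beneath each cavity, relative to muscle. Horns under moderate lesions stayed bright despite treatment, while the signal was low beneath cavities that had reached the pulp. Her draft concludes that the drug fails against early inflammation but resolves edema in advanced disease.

Neither conclusion follows. Healthy rat horns are almost always bright, so even an effective drug should leave them bright. Darkness at an exposure suggests the most severe inflammation. Between these stages, the bright area widens without a detectable increase in its peak. She should outline normal brightness in age-matched sound molars, then compare coronal spread and dark zones across adjacent slices in treated and untreated teeth of equal micro-CT lesion depth. Evidence for these patterns is limited, so she should confirm them in sections and judge early effects by histology.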